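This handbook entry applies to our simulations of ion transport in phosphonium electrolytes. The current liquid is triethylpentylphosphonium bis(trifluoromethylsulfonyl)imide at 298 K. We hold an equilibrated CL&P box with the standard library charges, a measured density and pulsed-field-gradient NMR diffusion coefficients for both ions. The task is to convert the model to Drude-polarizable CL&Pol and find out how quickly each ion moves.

Simulated diffusion coefficients come from ion displacements accumulated along a trajectory, so they reflect how strongly the force field holds neighbors together. When the anion is tetracyanoborate, CHELPG charges combined with Drude particles can cause clustering and severalfold slower motion, which calls for atomic dipole moment corrected Hirshfeld charges. Our anion is bis(trifluoromethylsulfonyl)imide, whose model is acceptable without that replacement. Follow the ordinary conversion.

1. Keep the library charges and confirm that the ions total +1 and −1. Do not scale them, because polarization will be represented explicitly.
2. Add Drude particles to the heavy atoms using the standard polarizabilities. Check that each core and its Drude sum to the original atomic charge, so that the permanent charge distribution is preserved.
3. Enable Thole damping, which prevents nearby induced dipoles from interacting too strongly.
4. Apply the usual CL&Pol Lennard-Jones scaling for these fragments, because the original well depths already include some induction. Read the generated coefficients to confirm that the intended pairs changed.
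5. Equilibrate at 298 K and 1 bar, holding the relative core–Drude motion near 1 K with a separate thermostat. This keeps the dipoles close to their self-consistent values.
6. Compare the settled density with the measurement, and compare the radial distribution functions with those of the CL&P box. These inexpensive checks can expose setup mistakes early.
7. Run production at the mean equilibrated volume and save unwrapped coordinates, since jumps across the periodic boundary corrupt displacements.
8. Calculate each species' center-of-mass mean squared displacement and take D as one sixth of its slope against time. Fit only where the log–log slope is near one, because earlier motion is caged.
9. Estimate uncertainties from independent runs, then compare both coefficients with the NMR values. A correct density alone does not establish correct transport.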